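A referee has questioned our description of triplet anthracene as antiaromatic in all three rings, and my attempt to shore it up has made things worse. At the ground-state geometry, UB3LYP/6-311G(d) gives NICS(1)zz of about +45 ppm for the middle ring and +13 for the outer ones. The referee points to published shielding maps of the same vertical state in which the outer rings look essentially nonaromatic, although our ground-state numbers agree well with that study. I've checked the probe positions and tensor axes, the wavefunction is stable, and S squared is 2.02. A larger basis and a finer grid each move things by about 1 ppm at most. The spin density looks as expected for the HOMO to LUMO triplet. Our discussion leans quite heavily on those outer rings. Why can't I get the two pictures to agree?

My best bet is that UB3LYP is exaggerating the antiaromaticity, so check whether the published maps used CASSCF. In small triplet acenes it tends to give NICS(1)zz values 10 ppm or more above CASSCF, which includes nondynamic correlation. Your middle ring is safe, but +13 could well be nonaromatic. Convergence checks, a clean S squared and ground-state agreement can't reveal this.

I would work through it in this order:

1. Compare identical quantities. Maps often show isotropic shielding, where your +13 contributes only about 4 ppm. Take the isotropic values from your existing output, match the height and reverse the sign.
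2. Run CASSCF(14,14)/6-311G(d) with GIAOs in Dalton at the same geometry, with all π orbitals active and optimized for the HOMO to LUMO triplet. It lacks dynamic correlation but is the better test. Orbital NICS(1)zz within a few ppm of zero means nonaromatic.
3. If that is unaffordable, repeat your probes with UHF, which usually errs the other way, though it isn't a strict bound. If modest values straddle zero, report both and call the ring probably nonaromatic. CAM-B3LYP and BHandHLYP also test sensitivity, but could share a DFT error.
4. Check for spillover, since a strongly paratropic middle ring also affects neighbouring probes. GIMIC will show whether a substantial current passes around the outer rings, though UB3LYP currents carry the same bias.

Unless CASSCF supports you, I would concede the point and rebuild the discussion around the middle ring. You could write that the vertical triplet is strongly antiaromatic at the centre, while the outer rings lose their ground-state aromaticity and are probably nonaromatic.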